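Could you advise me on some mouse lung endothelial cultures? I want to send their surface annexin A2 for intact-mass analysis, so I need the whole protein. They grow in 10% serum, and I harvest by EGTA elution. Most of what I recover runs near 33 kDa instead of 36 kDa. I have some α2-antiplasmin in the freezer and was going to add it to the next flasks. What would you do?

Add 30 µM fresh chymostatin together with 0.66 µM α2-antiplasmin, starting as soon as you have stripped off the old surface protein with EGTA. Your fragment may come mainly from a chymotrypsin-like enzyme, probably carried in serum, which α2-antiplasmin alone would leave active. Chymostatin alone also falls short, because plasmin then cuts to nearly the same size. This is known from just one endothelial line, so first compare neither, each and both inhibitors on your mouse cells. Send the sample when a C-terminal antibody detects almost exclusively 36 kDa protein.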